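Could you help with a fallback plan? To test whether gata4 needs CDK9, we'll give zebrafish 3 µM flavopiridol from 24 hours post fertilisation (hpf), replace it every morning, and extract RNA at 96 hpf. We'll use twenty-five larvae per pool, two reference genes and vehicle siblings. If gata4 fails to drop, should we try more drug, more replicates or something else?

Your design relies on an effect lasting as long as its cause is supplied. Under sustained pressure, biological responses often wane, though the reasons may differ. People who silence genes in the marine microbe Schizochytrium meet this: the silencing construct stays in the genome, yet its effect weakens as the culture ages.

Your constant input is the drug, and your only sample comes when its effect may have worn off. You could miss a real fall and decide that gata4 doesn't need CDK9. More replicates would repeat that error, and more drug risks hitting other kinases harder.

Daily replacement doesn't guarantee inhibition. Phosphorylation of CDK9's target, polymerase II Ser2, can recover by 96 hpf, possibly because Cdk9 protein increases, and gata4 can be down at 48 hpf but up at 96. In human cancer cells on other CDK inhibitors, a transcript can even rebound within a day with phosphorylation still suppressed.

Keep the dose, and collect RNA and protein at about 28, 48, 72 and 96 hpf. Measure gata4, phospho-Ser2 and Cdk9 against same-age siblings, and base your answer on the first samples in which phosphorylation is clearly reduced.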